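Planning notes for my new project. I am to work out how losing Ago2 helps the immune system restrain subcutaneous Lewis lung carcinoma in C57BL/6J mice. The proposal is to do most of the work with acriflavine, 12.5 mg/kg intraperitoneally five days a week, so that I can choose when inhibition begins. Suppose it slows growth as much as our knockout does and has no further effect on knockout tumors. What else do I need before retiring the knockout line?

I need evidence that the two tumors are small for the same reason. In this model, both interventions cut growth by about half, but deletion roughly triples leukocyte infiltration while acriflavine roughly halves it. The drug also keeps working without T and B cells, which the knockout's benefit requires. Its inactivity against knockout tumors would speak to target dependence and leave my immune question unanswered.

Labs differ in their results here, so I need my own measurements. I'll set up vehicle, acriflavine and knockout groups and harvest from all three together, around the fifth treatment day and about 17 days after implantation. For each sample, I'll divide the absolute CD45+ count by the tissue mass in milligrams.

I also need Rag2-deficient mice. In those and in normal hosts, I'll compare growth on drug against vehicle, and knockout growth against wild type.

Acriflavine can take over only if it moves leukocytes the same way as deletion and shares its need for adaptive immunity. Until it meets both conditions, I'm running the mechanistic work on the knockout.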